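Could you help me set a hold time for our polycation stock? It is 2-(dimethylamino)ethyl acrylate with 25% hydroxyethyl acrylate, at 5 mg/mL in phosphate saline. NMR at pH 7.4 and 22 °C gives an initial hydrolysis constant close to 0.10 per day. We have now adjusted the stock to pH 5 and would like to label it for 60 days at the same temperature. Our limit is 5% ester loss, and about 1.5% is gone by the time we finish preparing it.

The usual calculation cuts the rate tenfold for each pH unit, which would pass your 60 days but underestimates early hydrolysis about fortyfold. For this chemistry, pH 5 is only six or seven times slower than pH 7.4 initially, and some twenty times slower once the first phase ends.

For now, label the stock for two days. Your remaining budget is B = ln(0.985/0.95) = 0.036, and the initial rate k1 should be near 0.016 per day, so B/k1 is a little over two.

Next, put a fresh pH 5 sample on the spectrometer. Record the released fraction x at once, at about 2, 4, 8 and 24 hours, and then every day for at least a week. Verify pH as you go, because the polymer's own buffering can shift it.

Fit −ln(1 − x) as two straight segments, with slopes k1 and k2 joining at t1. Using their upper confidence bounds, relabel at t1 + (B − k1·t1)/k2, or at B/k1 if the budget runs out before t1. Finally, hold a new batch for that long and check it. Expect days rather than months.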